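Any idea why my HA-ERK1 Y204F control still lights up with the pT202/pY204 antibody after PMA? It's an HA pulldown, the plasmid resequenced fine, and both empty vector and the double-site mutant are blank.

Most likely your antibody recognizes ERK1 phosphorylated on T202 alone. Y204F leaves that threonine available to MEK, and many antibodies sold as dual-phospho also bind one of the singly phosphorylated forms. MEK normally modifies the tyrosine first, but that order isn't obligatory, and strong PMA stimulation followed by a pulldown can give you plenty of signal.

The blank double mutant argues against binding to unphosphorylated ERK, provided its HA recovery was comparable, and the blank empty vector rules out IgG heavy chain. The less likely alternative is endogenous phospho-ERK coming down with your construct, although I'd expect that in the double mutant too.

I'd check in this order:

1. Read the datasheet for reactivity with singly phosphorylated ERK. If it lists the threonine-only form, you very probably have your explanation.

2. Reprobe for HA, confirming that the double mutant was recovered equally and that the phospho band overlays the tagged protein. Endogenous ERK2 runs clearly lower, although ERK1 can be hard to separate from a singly tagged version.

3. Run wild type, Y204F and the double mutant with and without PMA, adding a Y204F sample pretreated with 10 µM U0126 for 30 minutes. Probe with your current antibody and a general phosphotyrosine antibody. A U0126-sensitive Y204F band that lacks phosphotyrosine, while wild type has it, supports pT202 recognition.

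4. If that band does contain phosphotyrosine, boil the lysate in 1% SDS, dilute tenfold in Triton buffer and repeat the pulldown. This should strip off any associated endogenous ERK.

For the figure, use the double mutant as your negative control for the antibody. If you need to detect only doubly phosphorylated ERK, choose a monoclonal validated against both single forms, or separate them on a Phos-tag gel and blot for HA. If Y204F is meant as an inactive control, this band doesn't mean it has failed, since full activation needs both phosphates. A kinase assay on the pulldown with myelin basic protein would confirm that.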